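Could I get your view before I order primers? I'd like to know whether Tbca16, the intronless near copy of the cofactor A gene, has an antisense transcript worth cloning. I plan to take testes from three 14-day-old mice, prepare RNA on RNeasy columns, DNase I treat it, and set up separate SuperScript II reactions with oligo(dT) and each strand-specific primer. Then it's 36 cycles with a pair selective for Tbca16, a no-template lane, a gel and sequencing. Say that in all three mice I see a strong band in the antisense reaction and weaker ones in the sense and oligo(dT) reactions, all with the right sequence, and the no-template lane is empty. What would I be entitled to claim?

You could claim good evidence for an antisense Tbca16 transcript, enough to justify cloning it. My first thought is genomic DNA, since an intronless gene gives an identical product, 36 cycles can detect traces surviving DNase, and a no-template lane doesn't test for that. But with equal RNA input, that DNA would contribute equally to all three reactions, as would self-primed cDNA. Neither explains a consistently stronger antisense band in three mice. They could explain the weaker bands, though, so I wouldn't claim sense transcription or polyadenylation from those. Order the primers, include no-RT and no-primer RT tubes to interpret the faint bands, and map the ends by RACE.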